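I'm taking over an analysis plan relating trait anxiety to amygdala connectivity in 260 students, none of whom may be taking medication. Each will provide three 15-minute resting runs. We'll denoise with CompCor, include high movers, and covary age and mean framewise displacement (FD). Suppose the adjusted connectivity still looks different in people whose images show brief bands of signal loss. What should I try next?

Drug effects would be most people's first concern in an anxiety study, but our entry criteria exclude medication.

What I notice is that the correction uses a long-run average, while the trouble would come in episodes. Averaging makes a few large events indistinguishable from many small ones. If the two do different damage, no model of the average alone can separate them, however flexible it is.

Those bands would suggest sudden head movements, which a quiet remainder of the run could dilute into an ordinary mean FD. Adding its square wouldn't recover them, and a stricter cutoff on it could cost me participants while keeping the jerky ones. If anxiety goes with that style of movement, my association could be pushed either way.

So I'd go back to the traces, because mean FD describes only part of how people move. For spikiness I'd take skewness, log maximum and gamma shape, for spectrum the balance of wavelet variance across bands, and for autocorrelation the Hurst index. I'd combine these with the magnitude measures, average over the three runs, standardize, and compute principal components. After testing anxiety against them, I'd regress out the leading five. Partial least squares with permutations would then tell me whether motion features still predict connectivity, and I'd add components until they stopped doing so.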